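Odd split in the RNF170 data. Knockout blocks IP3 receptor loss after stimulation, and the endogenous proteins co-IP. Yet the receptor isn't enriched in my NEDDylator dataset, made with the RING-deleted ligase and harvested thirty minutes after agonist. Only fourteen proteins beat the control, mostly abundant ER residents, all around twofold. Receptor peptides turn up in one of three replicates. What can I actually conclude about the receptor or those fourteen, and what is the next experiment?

The receptor remains a strong substrate candidate. Your knockout and co-IP support that, without proving direct ubiquitination, and detection in one replicate is too sparse to count against it. The fourteen are probably ER neighbors, especially if your control wasn't membrane anchored.

I'd consider three explanations, in this order:

1. The fusion barely labels, which fits your weak list. A RING-deleted membrane ligase can express yet transfer little NEDD8, while short cytosolic fragments can tag even membrane substrates. Build two RING-free fragments of the cytosolic loop. They may lose recruitment, since RNF170 finds activated receptor through ERLIN1/2, so check each fusion by co-IP. If binding is lost, try a RING point mutant. If it binds without tagging, move UBC12 or lengthen the linker, keeping it cytosolic.
2. The harvest was late. Receptor ubiquitination starts within minutes, and any endogenous RNF170 could be clearing tagged receptor by thirty. Harvest earlier, in knockout cells.
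3. The prep loses this very large membrane protein. Lyse in 1% SDS without boiling, dilute before capture, and check the pellet.

Next, express the current and short fusions in knockout cells and harvest at 0, 5, 10 and 30 minutes, alongside a catalytically dead UBC12 version. Blot inputs and denaturing NEDD8 pulldowns for receptor, fusion self-tagging and total NEDD8 conjugates. Increased conjugates plus agonist-dependent receptor tagging give you the construct and time point for repeating the proteomics.

If tagging stays negative, compare receptor ubiquitination after rescue with wild-type or RING-mutant RNF170, which is the stronger substrate test anyway.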